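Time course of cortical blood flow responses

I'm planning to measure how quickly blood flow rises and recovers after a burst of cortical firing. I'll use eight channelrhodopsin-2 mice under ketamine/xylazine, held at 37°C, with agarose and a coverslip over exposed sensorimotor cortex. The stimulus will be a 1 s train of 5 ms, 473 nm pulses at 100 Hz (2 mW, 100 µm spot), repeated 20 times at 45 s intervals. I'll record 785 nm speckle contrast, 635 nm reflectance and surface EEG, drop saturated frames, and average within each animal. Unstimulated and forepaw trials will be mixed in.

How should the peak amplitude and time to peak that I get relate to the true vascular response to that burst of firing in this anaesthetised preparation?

I first wonder what the blue light does besides opening channelrhodopsin. At 50% duty it delivers 1 mJ per train, which I roughly estimate warms the tissue by a few tenths of a degree, dissipating between trials. Blue light can also dilate vessels directly, and the spot is intense. However, the dose is brief and local, so I expect a small contribution beside that of strongly driven cortical firing. Unstimulated and forepaw trials cannot measure it, but a few opsin-negative mice would.

Light scattered by the agarose and coverslip can reach the camera, and light on the electrode can mimic EEG activity. These artefacts follow the pulses, whereas flow should peak roughly two to three seconds after onset. Dropping saturated frames could therefore hide the early rise but should spare the peak, provided the original timestamps are kept. A blue-blocking filter would preserve those frames.

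The remaining ingredients mostly define the preparation. Ketamine/xylazine alters vascular tone, and the window can cool the cortex despite a warm body, but the response under those conditions is the stated target. The agarose damps movement, and the weak red and infrared illumination barely activates the opsin.

I expect time to peak to track the true response to within about the sampling resolution, with 45 s allowing recovery. Peak amplitude should be a good index of relative flow change, though probably somewhat low because speckle includes static scattering and averages over less responsive tissue. Both describe the burst actually evoked, since neurons will not necessarily follow every pulse at 100 Hz.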